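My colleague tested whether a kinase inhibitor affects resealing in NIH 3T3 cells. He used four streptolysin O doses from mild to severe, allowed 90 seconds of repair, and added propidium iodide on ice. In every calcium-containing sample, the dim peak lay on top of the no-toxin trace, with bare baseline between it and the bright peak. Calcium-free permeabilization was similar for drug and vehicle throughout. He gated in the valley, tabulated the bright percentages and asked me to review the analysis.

His gate is appropriate, and he should keep it. A valley gate undercounts failure when cells reseal incompletely and take up a small amount of dye. Those cells show up as a dim peak displaced to the right or as events between the peaks. Here the dim peak matches the no-toxin trace and the space between the peaks is clear, so repair is behaving as all-or-none. Moving the gate would leave the answer essentially unchanged.

His short recovery and range of doses gave a partial defect a fair chance to appear, and the calcium-free samples argue against unequal wounding.

He can finish as usual by correcting for background with 100 × (P − P₀)/(100 − P₀), where P is the bright percentage with toxin and P₀ is that without. He should then plot drug and vehicle against dose and compare them across independent replicates.

This assay has not behaved alike in every laboratory, so he should keep glancing at the overlays in later runs and confirm the conclusion by imaging attached cells.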